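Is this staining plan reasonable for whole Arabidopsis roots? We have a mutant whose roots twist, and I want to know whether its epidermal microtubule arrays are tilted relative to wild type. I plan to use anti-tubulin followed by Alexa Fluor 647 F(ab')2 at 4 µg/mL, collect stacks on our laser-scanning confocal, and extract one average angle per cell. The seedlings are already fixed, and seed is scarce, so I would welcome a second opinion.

Yes, go ahead at 4 µg/mL.

That concentration can cause trouble when whole roots are imaged by dSTORM, because background and overlapping blinks defeat the fitting of individual molecules. The remedy there is to keep the primary near 1 µg/mL and lower the secondary toward 0.04-0.1 µg/mL while preserving filament continuity. Success with that is uneven across labs, so check it with a dilution series if you ever switch.

You are using a confocal, however. Its pinhole rejects most out-of-focus light, and nothing depends on separating blinks. Such sparse staining would only cost you signal.

Digest the walls lightly, permeabilize, block, and stain both genotypes together, washing well after each antibody. Include a root without primary to reveal nonspecific signal. Collect unsaturated stacks with matching settings, and project only the slices covering the outer cortical face of each cell, since a helical array tilts the opposite way on the far face. Measure angles against the cell's long axis in the same growth zone, and compare genotypes with roots as your replicates.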